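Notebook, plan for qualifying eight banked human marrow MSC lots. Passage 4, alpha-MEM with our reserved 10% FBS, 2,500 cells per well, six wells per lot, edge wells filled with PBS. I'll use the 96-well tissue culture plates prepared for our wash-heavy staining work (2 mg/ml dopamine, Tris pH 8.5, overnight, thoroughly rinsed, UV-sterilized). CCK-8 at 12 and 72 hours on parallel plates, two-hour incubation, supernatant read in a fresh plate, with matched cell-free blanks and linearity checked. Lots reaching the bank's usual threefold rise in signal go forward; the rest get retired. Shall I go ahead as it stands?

That overnight dopamine treatment leaves a polydopamine film, so I need to think about what three days on it would do. The film is redox-active and could reduce WST-8 without any cells. Its activity might also fade in medium, but matched blanks at each time point should cover most of that, and transferring the supernatant removes the dark coating from the light path. Leftover soluble dopamine bothers me little after thorough rinsing, particularly as the pyruvate in alpha-MEM will mop up modest amounts of peroxide.

Space is the next question. At 2,500 cells in about 0.32 square centimetres, I start near 7,800 per square centimetre, and tripling brings me to roughly 23,000. That is getting crowded for marrow MSCs, though feasible. It also requires a doubling time of about 38 hours across the 60-hour interval, which healthy passage 4 cells can manage without much to spare. A modest change in growth could therefore flip a verdict.

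The surface could supply that change. Polydopamine binds serum proteins and alters attachment and spreading, and the cells will keep responding to it throughout the assay. Quicker settling could lift the 12-hour signal, while broader spreading could bring contact inhibition forward, both shrinking the ratio. Alternatively, the coating could favour growth and carry a marginal lot through. I cannot confidently predict the direction. Cell-free blanks cannot reveal either effect, and linearity only shows that signal follows cell number under the conditions checked. All eight lots sharing the coating might preserve their ranking, but I am applying an absolute cutoff, and nothing here shows that the bank's threefold figure transfers to these plates.

I will run the qualification on ordinary tissue culture plastic, matching the bank's usual format, and keep everything else as written. The coating might well prove harmless, but this assay has no heavy washing to justify it. I am quite sure that swapping the plates is better than risking the retirement of a good lot.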